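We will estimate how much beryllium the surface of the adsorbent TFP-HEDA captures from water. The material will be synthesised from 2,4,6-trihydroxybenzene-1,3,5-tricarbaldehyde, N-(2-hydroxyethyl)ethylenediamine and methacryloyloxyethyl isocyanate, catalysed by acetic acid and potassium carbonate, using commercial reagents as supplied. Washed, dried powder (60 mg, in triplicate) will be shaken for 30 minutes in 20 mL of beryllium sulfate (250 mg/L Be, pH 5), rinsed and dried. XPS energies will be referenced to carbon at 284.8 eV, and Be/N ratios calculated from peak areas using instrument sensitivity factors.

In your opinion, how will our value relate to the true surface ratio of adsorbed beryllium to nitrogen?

The obvious reading is that the corrected Be 1s and N 1s areas give the ratio of captured beryllium to nitrogen in the outer few nanometres of the rinsed powder. Nitrogen belongs to the adsorbent, so it makes a sensible internal reference, and beryllium is supplied by the solution.

That would fail if the powder already contained beryllium, since XPS could not tell where it came from, and the reagents are being used without purification. However, Be 1s is a weak line, and a measurable peak needs something of the order of one atomic percent at the surface. None of the building blocks or catalysts contains beryllium, and any impurity would be at roughly parts per million or below, before washing. Even a generous 1 ppm in the finished powder amounts to 0.06 µg in 60 mg. Each flask supplies 5 mg, so capturing just 1% of it would add nearly a thousand times as much. Background beryllium could not appreciably shift any ratio large enough to measure.

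The straightforward reading therefore holds. Your value should approximate the true surface ratio of retained beryllium to nitrogen, with the usual uncertainty of XPS using instrument sensitivity factors, roughly 10 to 20%, or more if the beryllium peak is faint. Collect enough scans near 114 eV to define its area, and report the triplicate mean and spread as the surface Be/N ratio.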